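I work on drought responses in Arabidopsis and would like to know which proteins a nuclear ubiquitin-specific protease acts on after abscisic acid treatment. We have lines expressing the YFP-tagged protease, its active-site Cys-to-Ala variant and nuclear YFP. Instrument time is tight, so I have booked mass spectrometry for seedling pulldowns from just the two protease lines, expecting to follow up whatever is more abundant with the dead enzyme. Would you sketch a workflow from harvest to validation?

Make the active protease your main bait, and add the YFP line to your booking so that you can identify its partners independently of the variant. An alanine variant can lose a substrate that wild type binds, probably because free ubiquitin lodges in its active site. Your present design would reject that substrate. The evidence comes from qualitative blots of one human enzyme, and other deubiquitylase mutants trap well, so run all three lines in replicate.

1. Extract with 0.5% NP-40 and 20 mM N-ethylmaleimide to preserve conjugates. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl. These conditions may need adjusting for seedlings.

2. Before using instrument time, blot a small pulldown for ubiquitin without running off the 8–17 kDa region. Strong mono- or di-ubiquitin bands unique to the variant suggest plugging, while a smear high in the lane fits trapping. If the trap fails, carry on with wild type.

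3. Compare each protease line with YFP, starting at twofold enrichment and a 5% false discovery rate. Keep every protein that passes either test. This choice matters most, because later validation cannot rescue a discarded protein.

4. Divide each hit's intensity by that of its bait and calculate log2(variant/wild type). Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and values near zero exclude nothing. Retain consistent wild-type-only binders, and put them first if the variant looks plugged.

5. Confirm binding by reciprocal and endogenous immunoprecipitation. Add ethidium bromide for DNA-binding candidates to check for bridging by DNA.

6. Purify each candidate from seedlings treated to induce its ubiquitylation, and wash with 1 M NaCl to remove partners. Incubate with recombinant protease or tag alone, then blot for ubiquitin.

Read knockout lines cautiously, since losing the protease could also disturb the steps that lead to ubiquitylation.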